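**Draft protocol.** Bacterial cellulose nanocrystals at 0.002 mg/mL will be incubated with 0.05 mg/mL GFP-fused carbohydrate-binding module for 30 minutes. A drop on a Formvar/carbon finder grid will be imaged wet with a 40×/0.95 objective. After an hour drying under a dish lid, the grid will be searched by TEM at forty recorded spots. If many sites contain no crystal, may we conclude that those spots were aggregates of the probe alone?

**Comments.** The inference treats absence after drying as evidence of absence before it. Yet liquid carries unbound objects with it as it withdraws, clearing some areas and crowding others.

Here a properly labelled crystal could produce a spot and then end up in a distant clump during the hour under the lid. Empty sites would exaggerate the number of false signals, and a good probe might be discarded. Moving the drying earlier would sharply weaken the GFP.

Deposit the crystals in 1% gelatin, which preserves their spacing, position and fluorescence and does not conceal them in TEM. Revise the steps after labelling as follows.

1. Mix the suspension 1:1 by mass with 2% gelatin.
2. Hold at 45 °C for 15 minutes, then cool to room temperature.
3. Apply 5 µL, allow 2 minutes for settling, and blot. Prepare gelatin-only and probe-in-gelatin controls alongside.
4. Image promptly, choosing spots away from the grid bars and recording landmarks.
5. Dry and transfer to TEM without washing or staining.
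6. Score a site as empty only if the surrounding spots match crystals in the same arrangement.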